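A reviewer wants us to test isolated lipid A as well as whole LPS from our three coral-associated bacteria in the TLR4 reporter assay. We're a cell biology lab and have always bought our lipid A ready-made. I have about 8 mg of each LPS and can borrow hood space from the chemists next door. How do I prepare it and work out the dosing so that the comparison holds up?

Release the lipid A by mild acid hydrolysis, then compare it with its parent LPS over full dose curves, ideally on a molar basis.

1. Pilot step 2 on a little of each LPS, since some strains resist cleavage and the released fraction may be unrepresentative. On a silver-stained gel beside untreated LPS, the ladder or intact band should disappear. If it persists, try 2%, then 4% acid, sampling hourly for four hours. Use the mildest conditions that work, and confirm by MALDI against a second hydrolysis method.
2. Heat 3 mg of each LPS in 1 mL of 1% acetic acid at 100°C for two hours, or as the pilot indicates. Process a blank and ultrapure E. coli LPS under each condition, using endotoxin-free water and baked glass.
3. Cool, add 1.1 mL each of chloroform and methanol, mix and spin. Collect the lower phase, re-extract with chloroform, wash the pooled extracts with fresh upper phase, and dry under nitrogen.
4. Ask the chemists for MALDI and microbalance weights, expecting a few hundred micrograms from smooth LPS. If phosphate loss is substantial, switch to pH 4.5 sodium acetate and recheck cleavage, since that damage lowers activity.
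5. Dissolve in DMSO at 1 mg/mL with bath sonication, and freeze aliquots in glass.
6. Test tenfold dilutions from 0.01 to 1,000 ng/mL in three independent experiments, matching serum and DMSO (0.1%) throughout. Include commercial lipid A and TLR4-negative cells.

Equal masses aren't equal doses, because much of LPS is sugar. Have 3-hydroxy fatty acids measured by GC-MS in both forms, then report EC50 and maximum response in lipid A equivalents. Failing that, use mass and state the limitation.

If a sample is inactive, test it together with E. coli LPS, since marine lipid A can antagonize TLR4.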